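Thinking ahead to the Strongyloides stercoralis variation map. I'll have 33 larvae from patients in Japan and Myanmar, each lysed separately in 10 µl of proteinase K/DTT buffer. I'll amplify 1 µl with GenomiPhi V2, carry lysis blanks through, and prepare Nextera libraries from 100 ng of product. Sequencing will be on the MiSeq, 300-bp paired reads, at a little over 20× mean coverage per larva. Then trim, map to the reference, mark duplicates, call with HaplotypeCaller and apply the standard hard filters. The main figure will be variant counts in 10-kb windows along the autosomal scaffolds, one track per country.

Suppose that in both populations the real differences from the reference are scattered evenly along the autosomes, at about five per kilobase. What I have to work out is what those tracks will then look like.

What a window actually counts is positions where enough well-mapped reads disagree with the reference. Five differences per kilobase gives about 50 per window, with random scatter of roughly seven. With no real hotspots, could anything else draw them?

My first thought is uneven amplification, since GenomiPhi and Nextera both favour some sequences, and this genome is very AT-rich. But calling saturates with depth. A homozygous difference needs only a handful of reads and a heterozygous one roughly ten to fifteen, so an overamplified window still yields about 50. To create apparent hotspots, most of the genome would have to be poorly callable across most larvae from a country. A tenth of a larva should supply, roughly, tens to a couple of hundred genome copies, which amplify much more evenly than a single cell. With 20× coverage and many independently amplified larvae per track, random gaps should largely fill in. Reproducible bias should leave only occasional dips.

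Could false calls add peaks? Phi29 proofreads, and an error on one of many starting templates rarely reaches a callable allele fraction. Such errors would need to contribute tens of calls per window to matter, which seems unlikely. Collapsed repeats can do that locally by piling paralogous reads together, but I would expect isolated spikes, recognisable by excess depth and heterozygosity in nearly every larva.

So I expect both tracks to be essentially flat, at about 50 variants per window or slightly fewer, with most windows between roughly 35 and 65. There will be some dips at assembly gaps, short terminal windows and poorly covered sequence, and perhaps a few repeat spikes shared by both countries. I would plot callable bases underneath to identify the dips, but I wouldn't expect amplification to turn evenly scattered variation into a landscape of hotspots.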